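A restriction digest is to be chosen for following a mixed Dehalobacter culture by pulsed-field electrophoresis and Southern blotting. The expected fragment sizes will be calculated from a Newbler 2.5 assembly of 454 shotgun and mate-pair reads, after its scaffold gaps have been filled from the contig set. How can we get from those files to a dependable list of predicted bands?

A fragment's size is the distance between two cutting sites, so a single site wrongly added or omitted in a gap changes the predicted bands. The filling rule follows from how the contigs arise.

Reads from near-identical repeat copies are assembled into one contig. Its body fits several loci, but its tip often fits only one, probably because Newbler carries on into that copy's flank. Requiring agreement to the last base therefore excludes the repeat, and its cutting sites, from places where it belongs.

It follows that the search must be local. Compare the 1,000 bases at each gap edge with all contigs by BLASTN, and inspect overlaps exceeding 95% identity with E-values under 1e-10. Extend from each new contig until the sides join, letting a repeat serve more than once.

It also follows that a borrowed tip has a home elsewhere. Search each disagreeing tip alone. If it matches the flank at another copy and reads anchored here fail to support it, delete it and retain the unique flank. Otherwise a strain variant or the wrong repeat remains possible, so keep both paths and resolve them with long-insert pairs or PCR.

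An overlap is one piece of DNA described twice, so it enters the consensus once. For a bridge of length B, with trimmed tips totalling T and overlaps L and R, the added length is F = B − T − L − R.

Mate pairs measure the same distance independently. Require pairs across both junctions and compare F with their estimate. If F is short, test for tandem copies by joining two copies with 50 Ns and seeking correctly spaced pairs across the join, which show a tandem somewhere in the genome. If F is long, one strain may lack the insertion. Look for clipped reads joining the flanks directly even where overlaps are perfect, and test the insertion first, since mapping may miss a false deletion.

Calculate the digest from the supported sequence, listing both sets of bands wherever the reads support both forms.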